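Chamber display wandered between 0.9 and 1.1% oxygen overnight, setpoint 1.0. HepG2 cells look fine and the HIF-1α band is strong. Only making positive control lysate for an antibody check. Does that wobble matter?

No, that wobble doesn't matter. A swing of 0.1% either side of setpoint is normal controller behaviour, and HIF-1α is well stabilised across that whole range. With healthy cells and a strong band, you have your positive control.

If you make more, harvest speed matters much more, because HIF-1α degrades within minutes of reoxygenation. Lyse inside the chamber if you can, or put the dish straight on ice, rinse once with cold PBS and scrape into SDS lysis buffer. Freeze single-use aliquots at −80 °C.

For the antibody check, run an equal amount of normoxic HepG2 lysate alongside. The band at roughly 110 to 130 kDa should be faint or absent there.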